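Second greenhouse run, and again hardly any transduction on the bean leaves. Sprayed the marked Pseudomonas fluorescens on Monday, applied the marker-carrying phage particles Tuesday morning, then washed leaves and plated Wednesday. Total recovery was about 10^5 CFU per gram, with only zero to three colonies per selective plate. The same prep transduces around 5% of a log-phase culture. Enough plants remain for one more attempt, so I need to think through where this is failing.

The likeliest problem is that leaf cells are slow growing and hard to reach on a dry surface, but you're also counting near your detection limit. If you wash a gram into 10 mL and plate 100 µL, you screen only 1,000 cells, so three colonies would be 0.3%. Filter or pellet the whole wash and plate that.

Before using the last plants, colonize a few detached leaves for a day. Treat some as before, keep others wet after dosing, and wash cells off a third set to transduce in a tube beside a log-phase control. Rescue by moisture points to drying, success only in the tube points to access, and failure of just the leaf-grown cells in the tube points to physiology. Morning sun may also destroy particles, so compare transducing activity washed from greenhouse leaves at zero and four hours.

Unless those tests say otherwise, I'd apply the highest dose you can at dusk, wet both leaf surfaces and bag the plants overnight, unbagging before the sun hits them. Include bacteria-only plants, since your few colonies could be naturally resistant, and confirm the marker by PCR. Add particles to a control wash to catch transduction during processing.

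Dose a few plants an hour or two after spraying fresh log-phase bacteria, too. That gives you an interpretable result even if established cells remain refractory.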